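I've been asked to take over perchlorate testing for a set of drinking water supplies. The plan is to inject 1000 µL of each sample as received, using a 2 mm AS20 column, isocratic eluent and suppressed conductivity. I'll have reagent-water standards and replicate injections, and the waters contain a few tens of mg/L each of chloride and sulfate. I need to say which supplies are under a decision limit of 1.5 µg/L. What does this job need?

My first concern is a false pass. At this volume, the sample matrix can take away 30–45% of the peak area near 1 µg/L, and 10–20% near 5 µg/L. Height can suffer more. Neither good standards nor agreeing replicates would warn me. Other labs' results are mixed, so I need a number from my own system.

I'll run the water alone, the water with 1.5 µg/L added, and a 1.5 µg/L reagent-water standard, three times each at 1000 µL. Recovery is 100 × (spiked − unspiked response) / standard response. If I get 85–115%, I'll change nothing and apply no correction. Until then, anything just under the limit is inconclusive.

If it fails, I'll drop to 500 µL and repeat the test. That should still let me quantify down to about 1.5 µg/L. Any high samples can be diluted into the calibrated range.

If recovery stays poor, I'll use barium/silver/hydrogen cartridges, adding calcium chloride wherever I don't know the sample's calcium. Each new cartridge gets a 15 mL water rinse upside down. Then I load it vertically at no more than 2 mL/min and discard the first 6 mL. A blank, a standard and my spiked water get identical treatment, since even cleaned solutions can read about 15% low near 1 µg/L.

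For treated samples I'll use 2 mm AG20/AS20 columns at 30 °C, 35 mmol/L KOH at 0.25 mL/min, a 22 mA suppressor current, 750 µL injections and 30 minute runs, calibrating over 1.5–15 µg/L. Resolution under 1.3 means treating the original sample again with a fresh cartridge.

I'll reanalyze borderline samples, and won't divide by recovery to declare an exceedance. Once my limit is inside the calibrated range and recovery there passes, I'll report against it. Otherwise I'll raise the reporting limit or move to heart-cutting or mass spectrometric detection.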